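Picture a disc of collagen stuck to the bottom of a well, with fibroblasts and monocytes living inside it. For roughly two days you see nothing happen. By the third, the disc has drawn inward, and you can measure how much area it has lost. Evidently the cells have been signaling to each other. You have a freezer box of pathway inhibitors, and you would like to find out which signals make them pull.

Treat addition time as a variable. For each drug, dose some gels at casting, leave others drug-free until 24 hours, and compare both with vehicle at 72 hours. Keep the original medium throughout.

Why bother? Because the JAK inhibitor tofacitinib can look useless given at casting, yet stop most contraction given a day later. A TGF-β receptor inhibitor can do the reverse. We don't know why the early dose fails, so topping it up may not replace waiting. The evidence is narrow, so test the timing with your own cells.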